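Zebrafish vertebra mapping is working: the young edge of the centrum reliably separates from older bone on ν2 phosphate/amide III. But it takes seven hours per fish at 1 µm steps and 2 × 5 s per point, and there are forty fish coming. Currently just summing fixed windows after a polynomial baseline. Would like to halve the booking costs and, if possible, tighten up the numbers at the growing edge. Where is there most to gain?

The biggest gain is probably in the analysis. Fit each spectrum as a sum of high-quality mineral, matrix and background reference spectra, including the strong 960 peak if polarisation effects allow. That is usually less noisy than window sums and separates out the matrix signal under ν2 and its shoulder near 393 cm⁻¹, which inflate the ratio at the young edge. Without references, fit 375 to 500 with four phosphate Gaussians plus an organic one near 392, summing only the phosphate areas. Either way, keep baseline anchors off 380 to 410.

Then keep 1 µm steps and 2 × 5 s in a strip along the edge, and use 2 µm steps elsewhere. If the strip is a quarter of the map, each fish takes about three hours. Average spectra at equal distances from the edge before taking ratios.

Test this first by thinning an existing map. If you saved separate accumulations, try using just one, with despiking, which could nearly halve the time again.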